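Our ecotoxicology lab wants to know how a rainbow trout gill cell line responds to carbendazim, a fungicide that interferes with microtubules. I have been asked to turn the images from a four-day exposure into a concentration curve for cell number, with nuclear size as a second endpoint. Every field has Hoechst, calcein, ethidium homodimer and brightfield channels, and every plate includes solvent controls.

Most people would count the Hoechst spots and subtract the ethidium-positive ones. That assumes one visible nucleus per cell, which disturbed mitosis can undo. Fragments inflate the count, and a cell negative for both dyes disappears from it, even though it is still on the plate.

I'll build my table from calcein outlines, using no nuclear seeds or roundness limits. I'll add dead cells from ethidium, flag brightfield-only bodies, and tally inseparable groups as colonies. Only then will I assign independently detected DNA to each body and call its nucleus intact, fragmented or undetectable.

The curve will use body counts. Beside it I'll plot the fragmented fraction and f, the proportion of all cells with no detectable nucleus. Those cells keep their rows with nuclear size blank, so the size endpoint always needs f attached.

Signal loss can reach about half of cells with high-dose FDI-6, but that says little about carbendazim in fish cells. If blinded inspection finds one nucleus in nearly every body at all concentrations, spot counting will do.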